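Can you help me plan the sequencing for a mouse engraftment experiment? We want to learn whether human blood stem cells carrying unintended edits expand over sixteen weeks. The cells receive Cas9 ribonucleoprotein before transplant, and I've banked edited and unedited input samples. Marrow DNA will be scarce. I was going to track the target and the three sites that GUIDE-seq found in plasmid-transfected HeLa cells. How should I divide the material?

Use the banked input to choose your loci before spending any marrow. The HeLa hits could all be unedited in your graft while other sites carry indels, since tag detection is incomplete and susceptibility varies between systems. You would then miss any expansion of those edits.

Predict sites across the genome, permitting three mismatches in the 19 nucleotides closest to the PAM. Deep-sequence every prediction and your three hits in edited versus unedited input, rechecking low signals in a second donor. Give the target and confirmed sites priority for marrow DNA, and limit your conclusions to them.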